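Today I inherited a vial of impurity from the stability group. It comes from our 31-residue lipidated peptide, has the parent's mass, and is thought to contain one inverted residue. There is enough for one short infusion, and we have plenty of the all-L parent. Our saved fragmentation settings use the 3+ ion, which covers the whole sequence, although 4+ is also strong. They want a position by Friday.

I am tempted by 3+, since less mobile protons might preserve stereochemical differences. But it can fragment beautifully and reveal no site, so my one infusion goes to 4+.

I will collect replicate higher-energy collisional dissociation spectra of impurity and parent, normalise to total matched fragment intensity, and subtract the parent. The largest significant rise among doubly charged y ions, y(n), points to residue 31 − n or 30 − n. I will report about three residues, pending a synthetic epimer. If nothing rises, inversion remains possible, especially near either end.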